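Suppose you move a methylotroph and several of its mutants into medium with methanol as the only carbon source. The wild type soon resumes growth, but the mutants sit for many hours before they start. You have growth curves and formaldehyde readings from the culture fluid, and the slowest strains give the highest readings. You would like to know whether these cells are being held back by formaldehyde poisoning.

That correlation cannot tell you. A cell overflowing with formaldehyde releases it, but so does a cell that loses metabolites too easily. The second can release several times as much as wild type while its internal pool and viability stay normal. So you must measure inside the cells, in every strain.

Inoculate at an OD600 near 0.2, because lagging cultures will make little new biomass. Match lanthanide levels, since these metals can lower internal peaks about threefold. Withdraw over 5 mL every two to three hours throughout the lag, as internal peaks can come hours before external ones. Include wild type, which spikes briefly too. Each time, record OD600 and count colonies.

Promptly spin 5 mL at 16,000 × g and remove all the supernatant, saving it for Nash formaldehyde and formate assays. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, piloted so that wild type reads clearly above blank. Bead-beat for five one-minute rounds, with two minutes on ice after each, and spin out the debris.

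In triplicate, incubate 50 µL of lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards. Multiply by the resuspension volume, then divide by total cell volume, which is cells harvested times mean cell volume from microscopy. Check spike recovery, and estimate carryover as leftover medium volume times external concentration.

Now compare with your own wild type. Excess internal formaldehyde with falling viability supports toxicity, especially if methanol consumption pauses. A normal pool and steady viability, with high formaldehyde and formate outside, suggest carbon loss. Both readings are correlations drawn from a few mutants of one strain. Remember also that lysates mix periplasm with cytoplasm, and that none of this predicts tolerance of added formaldehyde.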